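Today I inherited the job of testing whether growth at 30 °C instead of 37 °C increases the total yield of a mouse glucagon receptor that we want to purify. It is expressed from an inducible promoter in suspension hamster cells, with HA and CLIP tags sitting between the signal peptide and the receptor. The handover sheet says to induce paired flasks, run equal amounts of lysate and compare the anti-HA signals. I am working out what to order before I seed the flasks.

Comparing HA signals is standard, but it assumes that the antibody sees every form of the receptor once denatured. With HA and CLIP behind a signal peptide, the mature, N-glycosylated majority can go undetected. If cooling helps maturation and shrinks the immature pool, I could mistake a better yield for a worse one.

My order is therefore tunicamycin and an anti-SNAP antiserum that detects CLIP. Besides the two temperature conditions, I'll grow parental cells, uninduced cells and a flask held in roughly 6 µM tunicamycin for the whole induction. The antiserum blot will tell me what to count. True receptor bands won't be in the parental lane, and blocking glycosylation should exchange the slow, mature band for a quicker one.

For each temperature, yield is (mature + immature) / loading signal, with background removed. The ratio mature / (mature + immature) will show separately whether cooling changes processing.

I can't assume that this receptor is affected, since the evidence is just one other construct with one HA antibody. Running my lysates against both antibodies will settle that.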